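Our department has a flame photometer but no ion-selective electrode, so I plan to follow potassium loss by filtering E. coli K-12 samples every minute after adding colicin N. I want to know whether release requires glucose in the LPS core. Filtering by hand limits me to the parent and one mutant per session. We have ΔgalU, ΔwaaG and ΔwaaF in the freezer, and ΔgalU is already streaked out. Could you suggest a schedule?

Streak the other two before booking the photometer, because the choice of mutant could reverse your answer. Deleting galU cuts the UDP-glucose supply, but apparently leaves enough receptor for nearly normal efflux. Deleting waaG removes the enzyme that attaches the first glucose, and stops short-term efflux at a low dose. Their similar partial sensitivity in growth assays hides this difference.

1. Start with ΔwaaF, which truncates the core earlier and is resistant by both growth and efflux. It is your safest negative.
2. Use ΔwaaG next to test the glucose, and leave ΔgalU until last as a likely responder.
3. Give washed, potassium-loaded cells 100 molecules each, and sample for seven minutes alongside untreated cells.
4. Subtract the starting potassium and untreated drift, then divide each initial slope by the parent's. Run each strain independently at least three times.

These expectations come from continuous efflux recordings, so accept a negative control only when its treated and untreated filtrates agree. If ΔgalU responds, examine its LPS before calling the glucose dispensable.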